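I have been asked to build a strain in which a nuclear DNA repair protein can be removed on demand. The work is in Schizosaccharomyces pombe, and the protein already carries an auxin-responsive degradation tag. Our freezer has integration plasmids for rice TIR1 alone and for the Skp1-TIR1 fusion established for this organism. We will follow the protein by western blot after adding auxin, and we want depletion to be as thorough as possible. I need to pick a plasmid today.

The fusion is the usual choice, so is there any reason to avoid it? There would be in Saccharomyces cerevisiae, where attaching Skp1 to rice TIR1 can slow degradation severalfold while sparing the target before induction. If I needed speed in that yeast, I would take plain TIR1. But these cells are fission yeast, where the fusion improves depletion, so that concern does not apply. I will integrate the established Skp1-TIR1 plasmid, add auxin to a growing culture, and run the usual blot time course to confirm that the protein disappears.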